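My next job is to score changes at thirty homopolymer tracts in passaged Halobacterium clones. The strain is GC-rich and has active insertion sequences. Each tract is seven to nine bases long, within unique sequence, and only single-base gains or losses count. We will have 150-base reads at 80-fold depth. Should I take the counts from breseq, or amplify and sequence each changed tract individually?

Small gains inferred from short reads make me pause, since a small call can be the visible edge of something long. With mobile elements around, breseq may print only a duplicated target, probably because reads from inside the element align to its other copies. A kilobase then gets counted as a few bases.

For that confusion to arise, though, the call has to resemble a target duplication, which in this organism means a stretch of about 8–11 bases going from one copy to two. My tracts happen to be about that long, but the change I am scoring is one base. Eight Gs becoming nine is ordinary replication slippage, and these reads comfortably cover the tract and both flanks.

I will take the breseq calls as written and count them as small indels.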